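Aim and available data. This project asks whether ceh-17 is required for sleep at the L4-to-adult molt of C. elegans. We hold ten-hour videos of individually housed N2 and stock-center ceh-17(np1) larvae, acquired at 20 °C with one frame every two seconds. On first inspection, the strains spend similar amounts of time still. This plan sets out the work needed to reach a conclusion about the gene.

Strains. The primary comparison will use outcrossed mutants. The purchased stock carries fln-2(ot611), and either this allele or another background variant masks reduced quiescence, so even a precise estimate from the existing videos could mislead. We will sequence the fln-2 site in all strains, including crossing males, backcross to verified N2, and confirm retention of np1 and loss of ot611. All three lines will share recording sessions.

Totals. Frames changing by less than 1% of body size will count as quiescent, subject to checks on paralyzed and awake larvae. We will report the quiescent fraction per ten-minute window, lethargus length, bout durations and transition counts.

Homeostasis. Quiescent runs exceeding six seconds will define sleep bouts. We will fit sleep duration ~ preceding motion duration × strain, with random intercepts and slopes by animal. The interaction tests whether sleep lengthens normally after activity. We expect impairment in both mutant lines.

Interpretation. A deficit confined to outcrossed animals will indicate a background modifier without identifying it. Until then, we will report only that the stock's total quiescence resembles N2's.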